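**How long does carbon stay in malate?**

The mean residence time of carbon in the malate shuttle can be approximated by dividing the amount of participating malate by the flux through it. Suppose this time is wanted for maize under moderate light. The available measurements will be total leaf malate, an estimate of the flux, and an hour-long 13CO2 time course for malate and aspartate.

Most people would size the pool from malate's labelling plateau. That includes slowly labelled material, and can more than double the residence time relative to early labelling.

Fit unlabelled malate (%) against unlabelled aspartate (%) for 0–20 s and find the intercept, a. Provided participating malate labels at aspartate's rate, residence time is total malate × (100 − a)/100, divided by flux.

The discrepancy varies by laboratory and may be slight, so repeat the calculation with the plateau. Quote the regression-based time, treating a longer plateau-based time as a maximum.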